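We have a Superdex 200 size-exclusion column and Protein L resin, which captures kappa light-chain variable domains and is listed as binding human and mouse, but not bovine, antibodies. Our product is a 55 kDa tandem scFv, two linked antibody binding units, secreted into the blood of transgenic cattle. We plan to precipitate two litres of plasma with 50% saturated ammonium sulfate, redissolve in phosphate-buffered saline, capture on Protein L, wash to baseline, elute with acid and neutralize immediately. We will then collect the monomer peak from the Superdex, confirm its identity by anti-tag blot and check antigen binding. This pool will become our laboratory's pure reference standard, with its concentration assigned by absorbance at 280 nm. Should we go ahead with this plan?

Two litres of cattle plasma contain roughly 40 grams of IgG, and half-saturated ammonium sulfate brings down nearly all of it. How much product accompanies that? I have no titre, but 10 to 100 mg per litre would give 20 to 200 mg, so host antibody outweighs it by hundreds or thousands to one.

Does the listing for Protein L make that harmless? Cattle mostly use lambda chains, but around 5 to 10% of their antibodies carry kappa, giving 2 to 4 grams here. A negative entry in a binding table could easily conceal a binding minority. If only 0.25% of total IgG is retained, that is 100 mg, comparable to the product. Washing to baseline would not remove specifically bound antibody.

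Would the Superdex rescue the preparation? It separates 150 kDa from 55 kDa reasonably well, but with 100 mg of IgG and 20 mg of product, a 5% tail leaves the pool one fifth contaminant. Any captured kappa dimers or Fab-like fragments, near 45 to 50 kDa, would run almost with the monomer. The anti-tag blot and antigen binding would both still pass, while absorbance would count every contaminant as product.

What about albumin, which also runs nearby? It starts at about 70 grams, but if 5% precipitates and a thousandth of that survives the washed column, only 3 or 4 mg remains. That is a smaller concern, though visible at low titre. Acid-induced aggregation worries me less, since neutralization is immediate and sizing removes aggregates.

I would not yet call this pool a pure standard. Bovine antibody carryover is a credible risk, although I am unsure how much would survive sizing. I would add a Protein G flow-through step to remove bovine IgG before the Superdex, and establish the final pool's purity by mass spectrometry, looking particularly for bovine light chains and albumin, before assigning its concentration from absorbance.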